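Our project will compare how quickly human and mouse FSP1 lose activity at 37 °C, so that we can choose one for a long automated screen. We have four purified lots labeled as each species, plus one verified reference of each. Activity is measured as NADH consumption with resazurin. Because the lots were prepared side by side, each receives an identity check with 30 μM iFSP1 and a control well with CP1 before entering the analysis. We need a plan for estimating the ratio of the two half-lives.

The half-life comparison depends on assigning lots correctly. We will not require mouse lots to resist 30 μM iFSP1. Although the compound is human-specific in cells, its IC50 in this assay is roughly 13 μM for mouse protein and 0.3 μM for human. Requiring resistance would exclude sound mouse lots and could favor lots with unrelated NADH-consuming activity.

1. We will titrate both references with 0.01–100 μM iFSP1, as solubility allows. Substrate concentrations will match the identity assay, because they can affect IC50.

2. Blank-corrected rates, relative to solvent, will be fitted to fraction remaining = 1/[1 + ([I]/IC50)^h], with the Hill slope h estimated from the data.

3. Species will be assigned at √(human IC50 × mouse IC50). We anticipate about 2 μM, leaving roughly 15% of human and 85% of mouse activity.

4. The 30 μM well will serve only as supporting evidence, with provisional limits of at most 10% remaining for human and 15–50% for mouse.

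5. These limits are unvalidated, and the planning values come from one laboratory. Final limits will come from independent runs containing both references, whose ranges must not overlap. Ambiguous lots will undergo full titration or intact mass measurement before stability data are examined.

6. CP1 will be calibrated separately against each reference. It can inhibit mouse enzyme over ten times more potently than human despite broadly similar binding, so neither a shared limit nor binding affinity is suitable.

7. Confirmed lots will be held at 37 °C and sampled over time without inhibitor. If decay is first order, we will fit ln(activity) against time and calculate each half-life as ln(2)/k, where k is the negative of the slope.

8. We will report the ratio of geometric mean half-lives with a 95% confidence interval, treating lots as replicates and listing every reassignment or exclusion.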